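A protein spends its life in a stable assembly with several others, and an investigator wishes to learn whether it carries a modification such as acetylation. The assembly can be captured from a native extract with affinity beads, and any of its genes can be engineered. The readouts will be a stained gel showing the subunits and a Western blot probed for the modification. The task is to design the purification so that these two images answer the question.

Start with how a band arises. Within the blot's linear range, its signal is approximately S = k × N × m, where N is the amount of target recovered, m is its modification per molecule, and k reflects the antibody and exposure.

Tagging the target makes it easy to collect and recognize. However, a terminal tag can alter modification, giving S = k × N × m × t, where t is the tag's unknown effect. Dividing by N leaves k × m × t. A weak result could therefore mean either little native modification or a t near zero.

Nor can we assume that t equals one. Growth and assembly can remain normal when modification is lost. Small epitopes may interfere, and a terminus can be needed for modification at distant sites. The way to remove t is to leave the target untagged. Since its partners hold on to it, one of them can carry the tag instead.

The remaining steps follow from the other terms.

1. To make N large, choose a stable partner that recovers the target well, and use washes that preserve the complex.
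2. To assign S to the target alone, choose a bait fusion that migrates elsewhere and verify separation on a gel. Identify the band by mass spectrometry or its loss upon gene deletion.
3. To measure both S and N, split the eluate between blots and a silver stain.
4. Because k varies among sites, use two independent antibodies where possible.
5. Compare S/N for the native target across lanes. The bait has its own t, so its blank band is uninformative.

Support comes from unquantified blots of one protein, yeast Shs1, and a partner's tag may not be neutral. Estimate t for your target by dividing tagged S/N by untagged S/N on the same blot before relying on any fusion.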